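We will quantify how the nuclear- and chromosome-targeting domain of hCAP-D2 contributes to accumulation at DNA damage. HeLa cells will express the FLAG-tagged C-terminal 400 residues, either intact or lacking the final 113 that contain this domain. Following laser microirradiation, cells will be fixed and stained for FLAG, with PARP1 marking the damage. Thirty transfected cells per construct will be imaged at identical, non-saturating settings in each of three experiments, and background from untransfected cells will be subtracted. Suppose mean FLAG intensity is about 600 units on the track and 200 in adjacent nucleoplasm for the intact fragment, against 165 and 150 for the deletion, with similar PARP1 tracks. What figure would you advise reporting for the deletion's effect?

The fragment has to be made, survive and enter the nucleus before it can reach a track. The deletion could reduce its stability or, by removing the nuclear targeting signal, leave more in the cytoplasm. However, your adjacent nucleoplasm measurement captures the net result of those losses: 150 against 200 units, so the deletion retains 75% of the available pool. At roughly 32 kDa, it can plausibly enter by diffusion. With unchanged targeting, you would expect about 450 units on the track, far above the observed 165, so scarcity cannot explain the result. Similar PARP1 tracks also argue against unequal damage.

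The track signal includes free fragment that would be there anyway, so comparing 165 directly with 600, a 73% drop, understates the effect. The accumulated excess is 400 units for the intact fragment and 15 for the deletion, or 2.0 and 0.1 relative to their own nucleoplasm.

I would report about a 95% reduction in damage-specific accumulation, alongside the track-to-nucleoplasm ratios of 3.0 and 1.1. Calculate these per cell and summarise by experiment. The final 113 residues are needed for nearly all of this fragment's accumulation, and the small remainder may be indistinguishable from zero.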